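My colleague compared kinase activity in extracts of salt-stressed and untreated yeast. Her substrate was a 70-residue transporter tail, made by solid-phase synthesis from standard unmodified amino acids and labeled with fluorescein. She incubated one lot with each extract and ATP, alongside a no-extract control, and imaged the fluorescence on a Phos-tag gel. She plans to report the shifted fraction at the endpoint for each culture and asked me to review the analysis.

Her analysis is appropriate. An endpoint shift can mislead when the substrate was made in living cells, because a host such as E. coli can attach phosphate before the assay begins. An affected batch needs phosphatase treatment, repurification and subtraction of the remaining shift. Her substrate was assembled chemically from unmodified amino acids, so it never met a host kinase. There is no inherited phosphate to remove, and the extra treatment would only cost material.

She can finish the work as planned.

1. She should confirm that the reactions received equal substrate, extract protein and ATP, and ran for the same time at the same temperature. Stressed and untreated samples belong on the same gel.
2. She should use the no-extract lane to locate the unphosphorylated form, then measure the slow and fast bands in an unsaturated image, subtracting local image background.
3. For each lane, she should calculate f = slow/(slow + fast), adding the slow bands together if there are several. Since the substrate began without phosphate, this endpoint fraction is already the net fraction phosphorylated during the incubation.
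4. She should check loading and substrate integrity on an ordinary gel suitable for small polypeptides. Treating a portion of a finished reaction with phosphatase should reverse the shift, confirming that phosphate caused it.
5. She should compare f between stressed and untreated extracts, treating independent cultures as the replicates, and show the individual values with the difference and its uncertainty.

Her conclusion should concern net phosphorylation of this tail by each extract. Yeast extracts contain many kinases and phosphatases, so a larger fraction after salt stress could reflect faster addition of phosphate, slower removal or both. With that wording, she can report the endpoint fractions as they stand.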